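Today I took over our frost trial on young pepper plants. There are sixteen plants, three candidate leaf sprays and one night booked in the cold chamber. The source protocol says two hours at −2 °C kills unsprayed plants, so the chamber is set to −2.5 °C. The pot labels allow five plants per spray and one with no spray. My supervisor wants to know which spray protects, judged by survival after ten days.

A quick report would credit the sprays with plants that might have lived anyway. If half can survive unaided, each useless spray would leave two or three standing, and the single control's death would be a coin toss.

What supports the protocol's claim? I need the number n of unsprayed plants that died under comparable frost. The ceiling on their survival rate, at one-sided 95% confidence, is 1 − 0.05^(1/n). One plant leaves it at 95%, whereas thirty bring it to 10%. Without n, I have no verified baseline. Half a degree colder does not supply one, especially in another chamber.

There is little evidence on how often such claims fail. Many recent unsprayed deaths in our chamber would justify a small control group, but I have no such record. Above all, then, I must allow for unsprayed survivors.

Plants needed per group come to roughly 16p(1 − p)/d² + 2/d, where p is the mean of the two survival rates and d is the gap, for 80% power at two-sided 5% significance. Telling 80% from 30% takes about 20, and 90% from 50% about 26.

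I will ask for more plants. Failing that, I will keep the most promising spray and draw lots for eight sprayed and eight unsprayed. That barely clears the floor of six per group, so only a dramatic benefit will register.

Before the frost, I will specify electrolyte leakage and internal stem browning as injury measures for both groups, because green survivors can hide damage.

The verdict will come from a one-sided Fisher's exact test against that night's controls. If it is inconclusive, my supervisor gets the counts and a statement that the question remains open. I will lean on the protocol's baseline only if my conclusion also stands at its ceiling.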